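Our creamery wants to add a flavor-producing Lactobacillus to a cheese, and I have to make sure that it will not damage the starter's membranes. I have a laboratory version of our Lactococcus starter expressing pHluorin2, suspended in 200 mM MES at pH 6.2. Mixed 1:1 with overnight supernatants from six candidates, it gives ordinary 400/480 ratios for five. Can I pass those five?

A pHluorin2 ratio is meaningful only while the spectrum has two excitation peaks with a valley between them. Sour, lactate-rich supernatant can erase those peaks despite your buffer, hiding damage or imitating it. Retest all six after adjusting them to pH 6.2 with NaOH. Excite at 400, 440 and 480 nm, collecting at 520 nm, and compare ratios with intact and permeabilized controls only where F440 falls below the mean of its neighbors. Otherwise, check the pH and repeat. The evidence comes from Listeria, so compare raw and neutralized spectra using your starter.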